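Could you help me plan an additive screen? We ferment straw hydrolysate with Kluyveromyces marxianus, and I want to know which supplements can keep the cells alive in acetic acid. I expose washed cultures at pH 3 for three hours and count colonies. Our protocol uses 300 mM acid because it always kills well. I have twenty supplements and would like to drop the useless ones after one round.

Choose the acid dose before dropping anything. Doses that kill equally can differ greatly in how much death is preventable. In baker's yeast dying in glucose alone, excess sugar can hide roughly thousandfold protection. Acetic acid also changes its mode of killing with dose, but masking in your species is an inference, which this plan checks.

1. Titrate from zero to 300 mM, holding pH, culture age, density, temperature and time constant.
2. Take the lowest dose at which killing levels off. Plate more cells to make sure that floor is not your detection limit.
3. Screen there, with 300 mM alongside as the harsher challenge. Try several concentrations of each supplement, readjust the pH, and include controls without acetic acid.
4. Calculate survival, S, as final divided by initial colony-forming units. At each dose, protection is log10(S with supplement / S without).
5. Estimate the difference in protection between doses, with a confidence interval from independent cultures.

Keep supplements that work only at the lower dose, and label them dose-dependent. Then test them at your hydrolysate's actual acid level and pH.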